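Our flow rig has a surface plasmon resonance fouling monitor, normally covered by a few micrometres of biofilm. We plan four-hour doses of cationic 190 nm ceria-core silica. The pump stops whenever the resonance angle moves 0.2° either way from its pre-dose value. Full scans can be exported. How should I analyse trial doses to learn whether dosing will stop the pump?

Your signal is open to opposing influences, which can hide each other. Particles reaching the gold raise the angle, yet it can fall for about eight hours even as they penetrate, probably through biofilm loosening. Anyone measuring early penetration should therefore use the reflectivity at the dip minimum, in preference to the angle or the fleeting waveguide feature.

That cancellation misleads only if you want one contribution separately. Your pump responds to the net angle, whatever produces it, so a fall caused by loosening belongs in the answer.

Just plot the angle change through each trial dose, and compare the largest excursion in either direction with 0.2°.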